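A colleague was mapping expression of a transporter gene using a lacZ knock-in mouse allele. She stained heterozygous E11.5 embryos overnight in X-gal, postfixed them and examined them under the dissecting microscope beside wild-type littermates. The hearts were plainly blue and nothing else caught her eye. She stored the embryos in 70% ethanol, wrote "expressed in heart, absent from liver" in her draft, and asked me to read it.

The heart claim is sound, but "absent from liver" needs sections. At this age, even a clean-looking embryo can hide liver stain, probably because the liver is naturally dark and pressed beneath the heart. She should embed several embryos through ethanol and paraffin:alcohol baths, explicitly forbidding xylene because it can remove the blue. She should then cut both organs at 5 µm, verify that cardiac stain survived, and inspect liver cells, erythroblasts included, on two or more sections beside wild type. Meanwhile, the draft should say "not detected in whole mount".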